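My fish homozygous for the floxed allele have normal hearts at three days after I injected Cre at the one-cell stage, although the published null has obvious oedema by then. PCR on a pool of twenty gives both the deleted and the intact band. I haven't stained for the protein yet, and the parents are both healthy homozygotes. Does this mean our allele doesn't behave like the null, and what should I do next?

No, it doesn't show that yet. Most likely the deletion is mosaic, and enough heart cells retain a working copy to prevent oedema. Each cell has to lose both copies, and your pooled PCR only shows that some deletion occurred. It can also flatter the result, because the shorter deleted product amplifies better.

For a quick check, run qPCR for the floxed exon on ten to twelve individual larvae, normalised to an unaffected locus and compared with uninjected siblings. If plenty remains, try two and four times the Cre dose, injected into the cell as early as possible. If you're using TAT-Cre protein in zebrafish, start around 1 to 2 ng, since lower doses tend to leave mosaics, though your locus may differ. Stain for your gene's protein too, provided your antibody distinguishes it from any truncated product.

The decisive test is a germline deletion, so start raising injected fish now. Outcross them, identify carriers and incross those, expecting oedema in a quarter. If you can get the published null, crossing its carriers to your injected adults answers the question a generation sooner.

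If fully deleted larvae still look normal, sequence the cDNA for exon skipping or an alternative start that preserves function. Maternal product could also delay the phenotype, since your mothers have two working copies and the null's probably had one, so score through day five.

The healthy parents are reassuring, as the undeleted allele should behave like wild type.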